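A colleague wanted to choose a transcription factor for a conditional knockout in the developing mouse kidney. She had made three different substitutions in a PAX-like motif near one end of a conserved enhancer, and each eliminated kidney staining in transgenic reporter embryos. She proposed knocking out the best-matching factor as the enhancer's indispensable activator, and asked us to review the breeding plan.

The breeding should wait until she knows whether the enhancer works with that region gone. All three substitutions might leave a faulty protein complex that shuts down the rest, making a dispensable input look essential.

She should truncate past the motif and its neighbors at two nested endpoints, then compare these constructs with wild type and the substitutions. For each, she should record expressing embryos out of all transgenics, pattern and strength. Loss with both kinds of change supports activating input and justifies pursuing candidate factors.

If the truncations still stain, she should flip roughly 50–80 bp around the motif in both mutant and normal versions, repeating with different breakpoints. Expression from both favors local disruption, a mechanism that is inferred and of unknown frequency.

Before abandoning her candidate, particularly if flipping fails to rescue, she should mutate adjacent sites singly and together with the motif. Stronger or recovered staining suggests that truncation removed a repressor along with a real activator.

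Any prediction about the native gene also requires editing the endogenous enhancer.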